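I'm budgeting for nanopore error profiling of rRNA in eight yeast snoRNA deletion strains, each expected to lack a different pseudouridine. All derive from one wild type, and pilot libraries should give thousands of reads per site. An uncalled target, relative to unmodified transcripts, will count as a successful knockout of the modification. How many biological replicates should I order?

Depth is the usual anxiety, but thousands of reads per site should be ample.

Before counting replicates, notice that success is defined as seeing nothing. A test that cannot register a particular target passes that criterion every time, so replication only makes an empty result look dependable. Detecting the target's chemical twins is no assurance.

If one of your eight pseudouridines is invisible, its deletion strain will "succeed" whether or not the modification persists. I can't say that any will be, but there is a precedent. In E. coli, RNA002 with ELIGOS normally calls m6A2030 and misses m6A1618, so silence suggests reduced methylation at the first and says nothing about the second. The difference is unexplained, and other labs' findings are mixed, so check your own targets.

Let detectability in wild type decide, site by site, where the replicates go. First run wild type through the identical pipeline, and examine each target with about five nucleotides on either side. For targets called consistently, three independent cultures per strain are a reasonable start. Compare their error rates with both references: a transcript-like rate supports loss, and an intermediate one suggests partial modification. For targets that wild type doesn't show, record "undetermined" and move the sequencing money to oligonucleotide mass spectrometry.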